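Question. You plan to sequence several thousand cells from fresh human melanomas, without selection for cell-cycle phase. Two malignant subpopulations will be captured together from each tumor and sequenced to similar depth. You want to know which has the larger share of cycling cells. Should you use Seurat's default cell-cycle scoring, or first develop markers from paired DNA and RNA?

Model answer. Differences between patients could confound the comparison, but each tumor supplies both subpopulations.

A ready-made signature raises the question of where it was made, since cells that it fails to recognize drop into the default class. Seurat can label most S-phase mouse embryonic stem cells G1, probably because they differ in species or cell type from the source of its markers. Ordering those cells calls for markers fitted to their own replicated genome fraction.

That explanation requires a mismatch, and these samples are human tumors, the material from which the lists were drawn. Separating cycling from noncycling cells there is their established use, and no ordering within S is wanted. Use the default scoring, count S and G2/M calls together, and compare the two subpopulations within each tumor.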